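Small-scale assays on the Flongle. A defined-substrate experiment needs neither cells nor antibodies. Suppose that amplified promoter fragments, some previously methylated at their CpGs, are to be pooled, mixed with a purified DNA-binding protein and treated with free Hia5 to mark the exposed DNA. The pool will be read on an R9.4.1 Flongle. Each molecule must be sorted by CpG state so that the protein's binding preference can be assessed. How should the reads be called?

Use nanopolish or nanoHiMe for the CpGs. The R9.4.1 pore's current is shifted by 6mA however the enzyme reaches the DNA. On Hia5-treated amplicons, Megalodon's all-context model calls single-read CpGs hardly better than chance, while these two callers retain most of their accuracy.

Treat log-likelihood ratios of at least 1.5 as methylated and at most −1.5 as unmethylated, and omit the rest. Check any other caller, enzyme or chemistry on amplicons given M.SssI, the labelling enzyme, both or neither. Adopt it only if labelling leaves accuracy about unchanged.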